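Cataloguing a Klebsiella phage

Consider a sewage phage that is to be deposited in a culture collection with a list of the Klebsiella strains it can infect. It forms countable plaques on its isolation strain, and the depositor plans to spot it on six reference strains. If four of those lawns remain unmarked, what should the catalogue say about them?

In Acinetobacter baumannii, some phages multiply in broth on strains where they form no plaques. Whether Klebsiella behaves likewise is unsettled, but if so, this catalogue could omit hosts.

Grow each unmarked strain with 10^4 plaque-forming units/ml for three days in triplicate, diluting 1:100 daily. Include phage-only, bacteria-only and known-host controls. Filter, then count plaques on the isolation strain. Carryover leaves at most about one per ml. With sound controls, far higher counts demonstrate replication, although growth suppression needs its own test. List those strains as hosts, and write "no infection detected" where the phage vanishes.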